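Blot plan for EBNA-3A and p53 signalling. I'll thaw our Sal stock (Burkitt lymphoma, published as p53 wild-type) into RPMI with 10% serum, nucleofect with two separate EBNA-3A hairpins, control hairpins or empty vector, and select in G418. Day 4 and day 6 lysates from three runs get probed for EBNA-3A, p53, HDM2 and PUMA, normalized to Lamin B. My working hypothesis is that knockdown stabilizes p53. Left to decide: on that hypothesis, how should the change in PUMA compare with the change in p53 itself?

p53 is controlled mainly through degradation. HDM2 ubiquitinates it and keeps its half-life at roughly tens of minutes, so slowing that turnover can raise the protein severalfold without any new p53 mRNA. PUMA is a step downstream: p53 must bind its gene and increase transcription before the protein accumulates. PUMA also has basal expression supported by other factors, so only part of its starting band depends on p53. HDM2 is itself a p53 target and provides negative feedback.

This chain requires functional p53, and TP53 mutations are common in Burkitt lines. Could our stock have acquired one? A mutant clone would have had to arise and take over much of the culture. Sal is documented as wild-type, I am starting from frozen stock, and nothing in the plan involves prolonged passage or selection with a p53-activating drug. A few days in G418 is far too short for a rare mutant to take over. I have no reason to treat the cells as anything other than wild-type.

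On my hypothesis, PUMA should therefore rise along with p53, probably by a smaller factor. For illustration, if half of basal PUMA depended on p53 and that part responded proportionally, a fourfold rise in p53 would give a 2.5-fold rise in PUMA. There is no fixed ratio, because p53's activity also depends on its modifications, and a modest PUMA increase would fit the hypothesis well. The transcriptional lag is a matter of hours, so both may already be raised on day 4 and remain so on day 6.

I'll express each Lamin B-normalized band relative to its same-day controls, using unsaturated exposures. The expected pattern across the three runs is lower EBNA-3A, higher p53 and a probably more modest rise in PUMA with both hairpins, with HDM2 likely rising too, while control hairpins match empty vector.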